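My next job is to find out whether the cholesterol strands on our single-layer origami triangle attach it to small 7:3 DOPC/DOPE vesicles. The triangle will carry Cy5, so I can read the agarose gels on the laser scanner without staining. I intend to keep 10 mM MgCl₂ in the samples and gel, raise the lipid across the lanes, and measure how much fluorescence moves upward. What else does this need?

The signal moves up a lane because a triangle riding on a vesicle travels more slowly than a free one. The scanner tells me where the Cy5 is, but nothing about what holds it there. With this much Mg²⁺, largely single-layer origami can cling to these vesicles without cholesterol, and ion bridging to the headgroups is the likely explanation. I could get a convincing titration from useless anchors. Still, the support amounts to gel pictures judged by eye, and the outcome isn't the same in every lab, so I need my own test.

I will fold a Cy5 triangle without cholesterol, using magnesium as always. It gets two lanes in our normal system, one without vesicles and one with my highest lipid concentration. I must not add extra NaCl here, as that could conceal what I am looking for.

I will repeat that pair with magnesium absent from sample, vesicles, gel and tank. That means exchanging triangles through a 100 kDa centrifugal filter into 50 mM HEPES, 500 mM NaCl, pH 7.6, and preparing vesicles in the same solution. The gel will be 1.5% agarose in magnesium-free 0.5× TAE, run for 1.5 hours at 65 V in ice water.

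Origami can hold its shape in that sample buffer, but ours needs checking. I will look for whole triangles by atomic force microscopy and for a single sharp lipid-free band, since mounting on mica may resupply divalent ions.

A control that is unshifted in our normal buffer means I keep that buffer. One that shifts both ways sends me looking for a different cause. If it shifts only with magnesium, I will confirm the fold and titrate without magnesium up to about 0.5 mM lipid. I will call it anchoring if the cholesterol triangles climb progressively while the plain ones run as before.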